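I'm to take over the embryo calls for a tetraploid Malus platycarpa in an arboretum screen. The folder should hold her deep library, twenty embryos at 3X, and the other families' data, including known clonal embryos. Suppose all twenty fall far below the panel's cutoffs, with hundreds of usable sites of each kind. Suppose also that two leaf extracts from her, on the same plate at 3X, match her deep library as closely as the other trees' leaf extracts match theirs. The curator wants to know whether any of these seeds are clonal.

A whole family failing in this species gives me pause. Some tetraploid apples produce so much genotyping error at low coverage that even the mother's DNA misses a cutoff taken from relatives. Her embryos' failure then can't establish outcrossing.

But that problem shows up in the mother's own shallow libraries, and hers score normally. They share the embryos' plate and depth, so they are the right comparison. The panel cutoffs apply to her, and I can work through the ordinary procedure.

1. I'll require 12 reads per call in her family's shallow libraries, since she is tetraploid, and 15 in her deep library. Diploid and triploid families need 10 and 11 in their shallow samples.

2. I'll thin to one SNP per 1,000 bp and calculate match separately at her homozygous and heterozygous sites, confirming that every sample retains at least 50 of each.

3. I'll plot her two leaf scores beside the others, including a well-behaved tetraploid, so the agreement is on record. Then I'll put her in the common pool.

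4. I'll use the pool's cutoffs from fifth-percentile quantile regression on leaf replicates and known clonal embryos. The heterozygous cutoff varies with coverage and takes its baseline from the clones.

5. I'll count an embryo as a putative clone only if it passes both.

About one true clone in twenty misses each cutoff by design, so I wouldn't make much of an occasional near miss. That doesn't account for twenty embryos lying far below the line while their mother's DNA scores normally. Giving her a more lenient line because of her species would only invite false clonal calls.

With those scores, I'll keep the shared cutoffs and tell the curator that the twenty sampled embryos are non-clonal.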